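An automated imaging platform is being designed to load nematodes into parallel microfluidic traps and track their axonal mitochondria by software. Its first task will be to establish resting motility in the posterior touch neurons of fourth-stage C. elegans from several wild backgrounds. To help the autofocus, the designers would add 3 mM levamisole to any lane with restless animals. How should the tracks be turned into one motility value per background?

The tracker finds N mitochondria in an animal and classes M of them as moving, giving f = M/N. Let f₀ be the value under drug-free membrane restraint. In these neurons, 3 mM levamisole raises it to about 2f₀, even inside the same device.

If a proportion p of the animals receive the drug and respond in this way, the average becomes

mean f ≈ (1 − p)f₀ + 2pf₀ = (1 + p)f₀.

Dosing half the animals thus adds about half again to the apparent motility. A restless background would receive more drug and could rank higher for that reason alone. Dosing every lane makes p uniform but leaves the value doubled. The drug probably slows anterograde movement as well.

To measure f₀ directly, set p = 0 and hold the larvae with flexible PDMS membranes. Compression may lower f₀ itself. Give every lane the same pressure, axonal region and movement cutoff, and verify for each background that jitter stays under the cutoff and faint movers are tracked equally well. Run the platform without levamisole, average the per-animal fractions, and report each direction's speed separately.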